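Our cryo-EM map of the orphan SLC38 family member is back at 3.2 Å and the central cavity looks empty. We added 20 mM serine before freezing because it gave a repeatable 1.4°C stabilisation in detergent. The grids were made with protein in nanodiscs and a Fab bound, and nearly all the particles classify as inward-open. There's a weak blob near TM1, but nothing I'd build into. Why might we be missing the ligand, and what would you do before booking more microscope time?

Most likely you have trapped a state that binds serine poorly. Inward-open is the release conformation, and the Fab or nanodisc may hold it there, whereas your shift was measured in detergent. Next, serine may not be the real ligand, since 1.4°C at 20 mM could be weak or nonspecific binding. Small amino acids such as glycine and alanine can stabilise mitochondrial carriers regardless of what they transport, and serine might do the same to your protein. Sodium or pH could also be wrong, as many SLC38 members depend on both. Finally, partly occupied serine is easy to miss at 3.2 Å. TM1 contributes to the binding site in this fold, but your blob could equally be an ion or water.

Before booking, I would do the following:

- Try masked classification without alignment, then local refinement. Check the blob in both half maps and against arginine-bound SLC38A9.
- Titrate serine from 0.1 to 50 mM, with D-serine and other amino acids alongside. Include two or three related transporters with unrelated substrates in the same detergent, since nonspecific shifts also grow with dose. A saturable, selective shift that those proteins lack supports binding.
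- Repeat with and without sodium, at two or three pH values.
- Compare nanodiscs with and without Fab. If Fab melting obscures the curve, use a radioligand binding assay.
- Confirm uptake in proteoliposomes or cells, and see whether the Fab inhibits it.

If the Fab abolishes binding, change to another binder or a fiducial away from the moving helices. Otherwise, freeze with the best ligand at ten times its apparent Kd or more, and collect a matched apo dataset.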